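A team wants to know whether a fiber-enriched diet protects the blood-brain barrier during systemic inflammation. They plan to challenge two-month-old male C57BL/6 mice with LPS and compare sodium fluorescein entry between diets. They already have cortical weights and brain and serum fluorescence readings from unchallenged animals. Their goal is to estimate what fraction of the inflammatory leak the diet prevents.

Begin with what generates a reading. Dye in perfused brain depends on both barrier permeability and the supply in blood, so we define uptake as:

U (µL/g) = fluorescein per gram of tissue ÷ fluorescein per microliter of serum.

For each diet, induced leak is D = mean U with LPS − mean U with vehicle. The fraction prevented is then 1 − D(fiber)/D(standard).

Two requirements follow. D(standard) must stand well above noise, or the fraction is unstable. Nearly all mice must also survive, or the means describe selected survivors. One evening injection may never satisfy both: 3 mg/kg leaves the denominator near zero, whereas 5 mg/kg causes deaths. The number of doses offers another variable. Giving 2 mg/kg twice can meet both requirements, although the reason is untested. This leads to the following procedure.

1. Maintain a 12-hour light/dark cycle. Use one lot of O55:B5 LPS at 0.5 mg/mL in PBS, thawed no more than twice.
2. Inject 2 mg/kg or vehicle intraperitoneally, under red light, one hour into darkness. Repeat 24 hours later using the original weights, tracking weight and humane endpoints.
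3. After another 24 hours, deliver 100 µL of 100 mg/mL sodium fluorescein subcutaneously. At 45 minutes, anesthetize, obtain serum, perfuse with cold heparinized PBS and dissect.
4. Weigh and homogenize the cortex. Separately combine its supernatant and 1:200 serum with equal volumes of 2% trichloroacetic acid, refrigerate overnight and centrifuge.
5. Dilute 1:1 in borate buffer, read against standards, correct for dilutions and calculate U.

Support for the schedule is narrow, and outcomes differ among laboratories. Establish survival and a clearly positive D in a small standard-diet cohort first, reviewing lighting, timing and LPS handling if D is small. Any protection you then estimate applies only to small-molecule leak.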